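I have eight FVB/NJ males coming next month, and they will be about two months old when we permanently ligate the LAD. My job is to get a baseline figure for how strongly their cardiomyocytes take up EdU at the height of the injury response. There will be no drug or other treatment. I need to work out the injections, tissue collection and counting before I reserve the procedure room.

My instinct is to start injecting right after surgery and finish within a week. But EdU only records DNA made shortly after each dose, and in this model the cardiomyocytes are most active much later. Labeling peaks around days 12–15, drops to about half by days 16–19, and is nearly gone at a month. Why it comes so late is unknown, but I don't need that answer to set the dates.

What would going early cost me? At the peak, I can expect about 0.5% of border zone and 2% of infarct zone cardiomyocyte nuclei to label. If I count 4,000 in the border zone, that is around twenty positives. The first week would give me perhaps two, or fewer. I could easily dismiss those as background and write that nothing happens.

So this is what I need to do.

1. I'll record each animal's surgery as day 0.
2. I'll give 200 µg of EdU intraperitoneally once daily on days 12, 13, 14 and 15, arranging weekend cover if necessary.
3. I'll take the hearts on day 17 and section several levels through the infarct.
4. I'll combine EdU detection with the Tnnt2 intronic RNAscope probe. With so few true positives, I can't afford to count interstitial nuclei as muscle.
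5. I'll look for EdU in interstitial cells first. If they are blank too, I'll troubleshoot delivery and staining.
6. I'll calculate labeled over total cardiomyocyte nuclei for each mouse, keeping the border and infarct zones separate.

In the write-up I'll call this DNA synthesis, because incorporation doesn't show that a cell divided. It will also be only part of the total response. For a cumulative figure I would have to start early and keep labeling to about one month, but I have been asked for the peak.

My strain, sex, age and surgery match the model in which this timing is known, so all eight mice can go on one schedule. I'm reserving the room for days 12–15 and day 17.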